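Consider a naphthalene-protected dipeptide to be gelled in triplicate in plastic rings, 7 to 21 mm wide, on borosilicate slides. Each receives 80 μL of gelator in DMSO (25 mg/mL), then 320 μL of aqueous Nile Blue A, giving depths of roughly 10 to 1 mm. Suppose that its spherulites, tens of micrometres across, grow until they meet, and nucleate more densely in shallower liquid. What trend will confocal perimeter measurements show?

If spherulites grow until they meet, I expect their size to be set by the volume available to each nucleus. Every ring holds 400 μL at 5 mg/mL gelator and 20% DMSO, so composition is constant. Perimeter should then scale roughly as the inverse cube root of nucleation density, with eight times as many nuclei halving it. Even the shallowest gel is tens of spherulites deep, so I don't expect flattening.

I do wonder about the surfaces. From the narrowest ring to the widest, glass contact rises from about 40 to 350 mm², while plastic contact falls from about 230 to 75 mm². Their different wettabilities could affect nucleation and masquerade as confinement. But a surface should directly influence only the first layer or two of spherulites, a small fraction of even a 1 mm gel. To reverse the trend, it would have to suppress nucleation in the imaged region of the shallow gels enough to outweigh their higher density. That seems unlikely, especially as the imaged material sits above the same glass in every case. Surface chemistry bears more on why nucleation changes than on the resulting sizes.

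Optical sections also cut many spherulites off centre, understating their perimeters, but by a similar proportion in each ring, so the ordering survives.

I therefore expect mean perimeter to fall as the rings widen and the liquid gets shallower, with the largest spherulites in the 7 mm rings and the smallest, most numerous ones in the 21 mm rings. I'd image at a consistent height above the glass, away from the wall.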